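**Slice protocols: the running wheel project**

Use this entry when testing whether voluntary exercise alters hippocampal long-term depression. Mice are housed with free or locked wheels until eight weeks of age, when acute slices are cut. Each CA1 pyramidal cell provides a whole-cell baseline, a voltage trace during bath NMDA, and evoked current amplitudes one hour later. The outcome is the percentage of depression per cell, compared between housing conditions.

The customary ending to an NMDA application is a plain ACSF wash, but this leaves some neurons depolarized beyond recovery, probably through slowly clearing agonist. Comparing only survivors could misrepresent the effect of exercise.

1. Include 1 mM ascorbate and 1.3 mM Mg²⁺ in the carbogenated ACSF, and run it at 32°C and 3 mL/min. The composition is thought to help cells, though support is only qualitative.
2. Fill both drug lines beforehand and equalize their transit times, so that no gap separates the drugs.
3. Expose the slice to 20 µM NMDA for three minutes, which is enough for induction.
4. **Change at once to 100 µM APV for five minutes.** This blocks the action of leftover NMDA while preserving depression.
5. Complete the hour in ACSF. Note every cell that fails to regain its resting potential, because repeated failures may reveal delayed APV.
6. Run APV alone in slices from each housing condition to measure drift.
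7. Flush the chamber and shared tubing between slices, since residual APV can block the next induction.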